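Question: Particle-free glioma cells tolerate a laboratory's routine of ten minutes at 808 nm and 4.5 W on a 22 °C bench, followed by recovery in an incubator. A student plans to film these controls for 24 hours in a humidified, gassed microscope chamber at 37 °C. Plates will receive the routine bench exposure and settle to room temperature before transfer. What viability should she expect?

Model answer: An exposure validated in cool conditions now appears in a plan involving warm ones. This matters when a stress is added on top of a raised baseline, leaving less distance to injury. Irradiating at 37 °C can reduce tolerable power about three- to fivefold despite slight bulk warming, probably because the cell layer then reaches damaging temperatures.

For that to happen, the cells must be warm while the beam is on. These are irradiated from 22 °C, and the laser's heat has dispersed before they enter the chamber, which simply replaces the incubator. She should expect viability close to that of unirradiated cells, and can proceed at 4.5 W as usual.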